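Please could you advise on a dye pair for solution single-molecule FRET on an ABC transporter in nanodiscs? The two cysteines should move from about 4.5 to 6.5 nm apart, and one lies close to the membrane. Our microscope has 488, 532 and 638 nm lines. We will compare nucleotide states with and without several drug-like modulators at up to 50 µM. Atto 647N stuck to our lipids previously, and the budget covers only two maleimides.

I would buy Atto 532 and Alexa Fluor 647 maleimides and alternate your 532 and 638 nm lines. Both dyes are hydrophilic and negatively charged, so they are much less attracted to lipids than the hydrophobic, cationic Atto 647N. Exciting at 532 nm also usually gives less background from drug-like compounds than 488 nm, which matters at 50 µM.

Expect a Förster radius of roughly 5.5 to 6 nm, giving efficiencies near 0.8 and 0.3. The linkers will shift those values, but the states should separate well.

Cy3B is a good alternative donor if brightness is limiting, though I prefer the more hydrophilic Atto 532 beside a membrane. Alexa Fluor 488 is also excellent around lipids, but I would choose it only if your modulators prove dark at 488 nm. Before ordering, measure each at 50 µM with unlabelled nanodiscs under both lines, since some compounds brighten in lipid.

For labelling, remove the reducing agent and add both dyes together, each at about fivefold excess over protein, at pH 7.0 to 7.5 for one to two hours on ice. Label in detergent and remove free dye before reconstitution. Store spare dye as dry aliquots, since maleimides hydrolyse.

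Either dye can land at the membrane-proximal site, so make these checks before the full comparison:

- Mix quenched dyes with empty nanodiscs and run size exclusion. Little fluorescence should follow the discs.
- Measure each dye's anisotropy on the single-cysteine mutants. Values well above 0.2 for the donor suggest restricted motion, while Alexa Fluor 647 naturally reads higher because of its short lifetime. If both stick, move the cysteine a helical turn away from the bilayer.
- Check those samples for brightness or lifetime changes with nucleotides and modulators, which could mimic movement.
- Confirm that ATPase activity survives labelling.

Then measure at 50 to 100 pM, with DMSO matched at 1% or less and a separate background for every modulator.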